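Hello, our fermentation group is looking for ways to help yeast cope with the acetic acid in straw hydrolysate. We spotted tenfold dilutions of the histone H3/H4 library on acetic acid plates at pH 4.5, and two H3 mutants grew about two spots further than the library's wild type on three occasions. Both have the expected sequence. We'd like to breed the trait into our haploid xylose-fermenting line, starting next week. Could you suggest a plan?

Recreate both substitutions in a fresh haploid, ideally your xylose line, before investing in breeding. Your repeats show that two stocks tolerate acid, but the cause could lie elsewhere in their genomes. Even a strong phenotype may disappear on rebuilding, or a growth defect may emerge.

1. Prepare a recipient with one H3-H4 locus replaced by a different marker and the other intact. Transform in the mutant cassette, select its marker, and screen for loss of the old one. Verify by flanking PCR and sequencing.
2. Cross in the second locus deletion, and take a wild-type cassette through the same process.
3. Check every parent and finished isolate by flow cytometry against haploid and diploid references. This especially applies to any library stock you cross, since a diploidized one mates normally but gives many dead spores.
4. Freeze several independent isolates immediately, then spot them with and without acid.

Advance an allele if tolerance reappears and segregates with it. I can't give you reliable odds, and a failure could simply reflect your different background.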